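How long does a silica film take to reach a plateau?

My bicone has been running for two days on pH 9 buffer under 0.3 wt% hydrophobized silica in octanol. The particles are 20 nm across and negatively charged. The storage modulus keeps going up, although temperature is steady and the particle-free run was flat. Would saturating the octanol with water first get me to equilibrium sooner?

Best answer: It could backfire. Your interface probably repels negative silica, but dissolved water seems to make the particles clump and sink, and accumulating sediment keeps raising the modulus. That presaturation worsens this is an inference, so check directly. Set aside dry, partly wet, saturated and dry-over-buffer dispersions for two days in vessels matching your cell's material and oil depth. Measure haze and supernatant loss. If water speeds settling, dry your oil and trust only the period before appreciable deposition. Before claiming a film, look for a pendant drop tension decrease against a blank, with impurities ruled out.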